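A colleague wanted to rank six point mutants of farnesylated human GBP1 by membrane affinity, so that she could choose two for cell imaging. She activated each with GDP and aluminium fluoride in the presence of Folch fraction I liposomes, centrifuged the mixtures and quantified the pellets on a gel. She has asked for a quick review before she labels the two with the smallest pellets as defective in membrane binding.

Pelleted protein is usually counted as bound, but activated GBP1 forms polymers that sediment without membranes. With Folch, these free discs and stacks predominate, so her ranking may reflect polymerisation. She should switch to brain polar lipid extract or Folch with 25% cholesterol, since adding PS or PI(4,5)P2 does not restore binding. She should then titrate each mutant, rank them by protein-to-liposome FRET after activation, and confirm coats by electron microscopy. This lipid preference has not held in every lab, so she should first verify it with wild-type protein.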